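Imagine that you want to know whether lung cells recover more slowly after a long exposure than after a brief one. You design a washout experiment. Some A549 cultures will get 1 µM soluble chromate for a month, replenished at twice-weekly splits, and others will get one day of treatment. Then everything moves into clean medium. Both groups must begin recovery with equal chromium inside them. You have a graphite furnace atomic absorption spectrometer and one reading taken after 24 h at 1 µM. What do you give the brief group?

You will probably give it less than 1 µM. That is surprising, because you know that cells trap chromium as Cr(III). Balance steady uptake against daily division, and you predict a plateau at double the first reading. Yet these cells can sit for weeks at about a third of it, although you keep adding chromate and their growth is reduced. Crowding, dilution between feeds, depletion or adaptation might contribute, but we don't know the cause.

So you begin with the long exposure. Run it for two weeks and measure each week to see that it has levelled off. Always harvest at the same density, from the same volume of medium, at the same time after dosing. Multiply cell number by mean cell volume, and divide the chromium amount by that total.

Next, set up the furnace. Expect long-exposed cells to hold some 60 to 100 times the medium concentration, and one-day cells about 260 times. Centre your standards on what 90 µM in the cells would become in your digest, covering the equivalent of 20 to 400.

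Now subtract the untreated background from both burdens, divide the long-term burden by the one-day burden, and multiply by your test dose. A ratio near one third puts you around 0.35 µM. The accumulation argument would have sent you to 2 µM, and you might have mistaken a sixfold overload for poor recovery.

These figures have a slender basis, especially at low acute doses, and equal density may narrow the difference. Therefore, try 0.1, 0.2, 0.35, 0.5 and 1 µM at matching density, and interpolate. Check sister cultures on washout day. Look for peaks by sampling a day after feeding and just before the next feed, and test the old medium for depletion. If you change the cells, compound or schedule, run a new pilot.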